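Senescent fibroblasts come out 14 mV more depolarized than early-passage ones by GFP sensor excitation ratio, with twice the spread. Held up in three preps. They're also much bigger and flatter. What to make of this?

I wouldn't call it depolarization yet, because intracellular fluorescence could produce both the shift and the spread. Senescent fibroblasts accumulate variable amounts of lipofuscin, which contributes disproportionately to the weak violet-excited channel. Their large acidic compartments may also hold sensor that doesn't report voltage and is bright at 400 nm yet nearly invisible at 480. If yours is an ASAP-type sensor read at 480/400, both look like depolarization. Big, flat cells with dim membranes make it worse. All of this would repeat in every prep.

Start with the images you have. Look for perinuclear granules at 400, even if the interior is dark at 480. Then reanalyze both groups using only granule-free peripheral membrane, traced at 480, taking the same pixels and subtracting local background in each channel. Plot apparent voltage against sensor brightness and cell area too. If the gap shrinks at the periphery or in strongly expressing cells, it is probably optical. Next time, image sensor-free cells from both groups, since an early-passage blank will undercorrect the senescent ones. Granules seen only in expressing cells point to trapped sensor. Lower expression may reduce it, but even a matched blank can't subtract it, so keep the membrane mask.

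The most useful new experiment is to bring both populations near 0 mV, using high potassium plus a few micromolar gramicidin at fixed pH. If the membrane ratios still differ, the groups need separate calibrations, though these correct only the average error and leave any false spread. If they converge, and the resting gap survives reanalysis, a real difference becomes much more likely. To defend the figure of 14 mV, calibrate a few cells of each type under voltage clamp with the same masking rule, or compare 10 to 15 per group by perforated patch.

The biology is plausible, as senescent cells can depolarize, and they are heterogeneous. Size alone doesn't set resting potential, but growth state and cell contact can affect it, and electrical coupling narrows the spread. Compare cultures at matched confluence, and add quiescent early-passage cells, for example after 48 to 72 hours in 0.5% serum, to separate senescence from simple arrest. Use the three preps as your replicates when testing the difference.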